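SiR-actin is used to show the actin skeleton and shape of living cells. Yet it can make HeLa cells blister, probably because its tight binding stabilises filaments, even while they divide on schedule. Microscopists can use a gentler stain and compare against unstained cells. Any live stain may help to create the appearance it reveals.

**Worked case**

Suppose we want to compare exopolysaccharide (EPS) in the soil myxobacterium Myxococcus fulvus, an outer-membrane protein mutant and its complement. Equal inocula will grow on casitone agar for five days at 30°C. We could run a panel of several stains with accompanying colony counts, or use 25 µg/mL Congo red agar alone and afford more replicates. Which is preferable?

These cells also remain active while stained, which gives the stain time to change the outcome. Congo red takes the place of SiR-actin, and a stunted, faint spot that of the blistered cell. We might then assign the protein a role in EPS that it lacks. Here, though, no substitute can be assumed gentle, so each needs a growth check.

The panel is preferable. In M. xanthus, everyday Congo red doses can inhibit an envelope mutant despite normal EPS, and complementation also returns its resistance. Whether this relative behaves similarly must be tested. Plate triplicate tenfold dilutions with and without Congo red, and compare surviving fractions. Assess EPS on separate plates, starting with 50 µg/mL calcofluor white and 20 µg/mL trypan blue. Include an EPS-deficient control, and lower either concentration if it restricts growth.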